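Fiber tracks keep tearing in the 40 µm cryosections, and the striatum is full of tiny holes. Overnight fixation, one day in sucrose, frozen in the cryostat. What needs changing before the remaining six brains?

The holes are most likely ice crystal damage from too little sucrose time and slow freezing, which also weakens the tracks. After overnight fixation, leave the brains in 30% sucrose at 4°C until they sink, usually two to three days for mice and longer for rats. Blot, embed in OCT, and freeze in isopentane at about −45°C or in powdered dry ice.

Equilibrate for 30 to 60 minutes at −20°C and cut slowly with a fresh blade. Collect track sections directly onto charged slides. If the implants are still in, postfix with them in place, then withdraw them straight along their axis.

Run one brain first. If the holes disappear but the tracks still tear, cut at 50 to 60 µm, or use a vibratome on unfrozen tissue.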